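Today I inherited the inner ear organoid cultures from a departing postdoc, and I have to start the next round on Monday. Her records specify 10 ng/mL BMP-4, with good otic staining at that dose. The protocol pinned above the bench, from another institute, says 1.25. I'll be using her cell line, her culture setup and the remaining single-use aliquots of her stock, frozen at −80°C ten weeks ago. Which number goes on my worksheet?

Such different numbers arise because BMP-4 preparations differ in potency. If I were opening another lot, I'd titrate for a day 3 outer epithelium near 36 µm. But I have the stock she validated, still fresh and properly frozen, and I'm using the same cells and setup. Her dose applies, and the other institute's figure gives me no reason to revisit it. I'll write down 10 ng/mL and start Monday. Since the thickness guide has a mixed record across labs, I'll rely on our usual day 21 stain for confirmation.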